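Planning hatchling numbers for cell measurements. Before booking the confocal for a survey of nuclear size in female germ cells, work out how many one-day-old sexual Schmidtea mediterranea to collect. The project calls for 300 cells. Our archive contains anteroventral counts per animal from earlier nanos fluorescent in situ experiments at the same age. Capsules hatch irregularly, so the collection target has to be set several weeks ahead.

1. Multiply the archived mean by 0.4. Roughly 60% of those cells are piwi-1-negative and probably somatic, so the archive promises about 2.5 times the usable yield. Dorsolateral male counts would need no reduction.
2. Calculate animals needed = 300 / (0.4 × archived mean), round up and add spares. Planning from the raw mean would supply only about 120 germ cells.
3. Stain the first arrivals for nanos and piwi-1 with DAPI. Select nuclei bordered by both signals in one optical section, away from the eyes, because projections can superimpose neoblasts.
4. Make sure that neighboring neoblasts and virtually all dorsolateral nanos-positive cells display piwi-1, since poor detection mimics a low yield.
5. Replace 0.4 with your measured double-positive fraction and update the target. The default comes from sparse evidence and covers only this age, species and sexual strain.
6. Keep the same selection rule for the size measurements. Choosing by nanos alone would mix in probable somatic nuclei, and choosing by klf4l would restrict the survey to slightly over half of the female germ cells.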